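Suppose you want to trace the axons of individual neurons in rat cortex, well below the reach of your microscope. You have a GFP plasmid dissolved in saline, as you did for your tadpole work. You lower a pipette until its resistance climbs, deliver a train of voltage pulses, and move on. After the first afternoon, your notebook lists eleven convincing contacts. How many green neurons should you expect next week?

Counting those contacts as labelled cells could leave you expecting eleven and finding none. Saline lets you detect neurons perfectly well, yet in mouse cortex it can fail to label them. So dissolve your plasmid in internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Stop advancing when resistance is up 8–10%, and make silent cells spike before you electroporate. The mouse evidence is limited, and rats may differ, so examine two or three brains before committing more.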